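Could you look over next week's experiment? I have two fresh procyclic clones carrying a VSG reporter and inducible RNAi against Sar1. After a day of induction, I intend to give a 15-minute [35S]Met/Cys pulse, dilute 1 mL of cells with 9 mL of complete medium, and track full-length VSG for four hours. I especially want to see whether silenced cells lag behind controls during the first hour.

Plan on having cycloheximide in that warm 9 mL. In some similar clones, labeling persists for up to half an hour despite dilution, concealing the very decline you want to measure. Yours may behave differently, so first compare drug-free medium with 10–100 µg/mL final, taking several samples across the first 30 minutes from induced and uninduced cells. Add the shed fragment to the full-length signal. If this total increases without drug, give all cultures the smallest dose that flattens it. Otherwise keep plain medium, since blocking translation could itself affect transport.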